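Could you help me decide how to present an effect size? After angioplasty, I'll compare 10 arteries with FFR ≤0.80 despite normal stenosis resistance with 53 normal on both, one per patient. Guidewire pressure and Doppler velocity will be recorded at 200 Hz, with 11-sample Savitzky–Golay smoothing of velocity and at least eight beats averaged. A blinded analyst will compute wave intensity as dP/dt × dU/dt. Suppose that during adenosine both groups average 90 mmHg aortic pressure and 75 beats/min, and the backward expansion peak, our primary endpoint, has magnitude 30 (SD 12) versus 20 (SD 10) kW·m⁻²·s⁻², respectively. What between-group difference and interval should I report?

With one artery per patient, the observations are independent, and the natural effect size is the difference in mean peak magnitude. Your smoothing window spans about 55 ms and can blunt a sharp peak, but both groups receive identical processing at the same heart rate, so it is unlikely to create the difference. State the filter settings, because absolute values depend on them.

I would use Welch's interval, since the smaller group has the larger SD and pooling would probably overstate precision. The standard error is √(12²/10 + 10²/53) = 4.04, with about 11.5 degrees of freedom. The critical t value is 2.19, giving a margin of 8.8. Plot the individual values too, as the ten low-FFR arteries contribute most of the uncertainty. The data are compatible with anything from a slight to a large increase.

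Report that the backward expansion peak was greater in magnitude in the low-FFR group by 10 kW·m⁻²·s⁻² (95% CI 1.2 to 18.8; Welch's p ≈ 0.03).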